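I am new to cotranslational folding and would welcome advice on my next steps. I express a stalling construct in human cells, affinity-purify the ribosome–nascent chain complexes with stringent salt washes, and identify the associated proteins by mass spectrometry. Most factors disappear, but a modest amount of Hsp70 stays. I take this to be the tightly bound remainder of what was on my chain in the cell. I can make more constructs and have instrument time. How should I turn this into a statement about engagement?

Find out what the Hsp70 is attached to first. Your reading assumes that washing can only subtract binding sites, but it can add them too. High salt can take off most of the 40S while the chain stays on the 60S as peptidyl-tRNA. Segments that used to touch the 40S may then become floppy enough to resemble Hsp70 substrates. Your supposed remainder could therefore overstate chain binding in the sample, even by its whole value.

1. Identify the particle from your existing data. Compute occupancy as a protein's intensity-based absolute quantification (iBAQ) value divided by the mean iBAQ of the 60S proteins. Your chain should be close to one. Look at the 40S proteins as a separate group. If they are depleted and you recover eIF6, which binds free 60S, the interface is open.

2. Prepare a series of lengths by an identical protocol, covering unfolded and folded states. Real sites emerge and get buried, so chain binding usually rises and falls. A flat profile, especially one resembling that of eIF6, implicates a common feature such as the ribosome or tag.

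3. Spend most of your instrument time on crosslinking, because that reveals location. Move the complexes into HEPES with 100 mM KCl and magnesium, without arginine, and react them with 1 mM DSBU for one hour at 25 °C. Put every ribosomal protein and co-purifying factor in the database alongside your chain. The search cannot find a partner you leave out.

4. Read both ends of each Hsp70 link. Ask whether a ribosomal end lies by the tunnel exit or at the interface, as the bridge protein eL24 does. Links from the substrate-binding domain and lid suggest that the partner is held as a substrate.

5. Make sure your chain links to something, such as uL29 at the exit. Otherwise its lack of Hsp70 links tells you little.

Length-dependent occupancy and direct chain links would support engagement. With constant occupancy and only ribosomal contacts, write "probable ribosome-associated background" and make no cotranslational claim.

The mechanism is an inference with little evidence behind it, and it may not apply if your particles are intact 80S. Missing links also do not prove missing binding. To learn what happens in cells, use milder purification or an in-cell measurement.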